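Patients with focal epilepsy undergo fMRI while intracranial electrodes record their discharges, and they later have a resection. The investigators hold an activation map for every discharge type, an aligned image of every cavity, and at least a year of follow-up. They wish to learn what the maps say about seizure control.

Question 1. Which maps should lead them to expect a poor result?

Predict a poor result only when a confident map has no significant cluster in the cavity. To find confident maps, take positive activations at z > 3.1 and cluster P < 0.01, and require 0.0813·z1 + 0.6135·(z1 − z2) > 1, where z1 and z2 are the top two cluster peaks.

Question 2. Why is it insufficient that the highest peak was left behind?

Recovery is often good when a secondary cluster was taken instead, perhaps because electrode artefact made the crucial region look weak. That pattern is indeterminate, however distant the peak. So is a peak lying within 2 cm outside the cavity whose cluster extends into it. Forcing these cases into a binary split can drag negative predictive value from very high to little better than a coin toss.

Question 3. How should the association be tested?

Set the indeterminate groups aside in their own rows. Run Fisher's exact test on peak removed versus no cluster removed, against Engel I–II versus III–IV. Published support is modest and mixed, so see whether your own conclusion changes with pooling or different thresholds.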